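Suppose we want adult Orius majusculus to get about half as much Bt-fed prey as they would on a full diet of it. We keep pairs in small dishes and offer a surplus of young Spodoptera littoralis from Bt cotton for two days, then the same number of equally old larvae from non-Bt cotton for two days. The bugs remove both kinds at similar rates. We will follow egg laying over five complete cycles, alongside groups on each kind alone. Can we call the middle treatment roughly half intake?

Yes, we can. Think about when a feeding timetable gives the wrong answer. If these bugs get a rich food such as Ephestia eggs between caterpillar meals, they take only about a third as many caterpillars in each prey period, probably because they can coast on reserves. Half the time then means much less than half the prey, and you need counts under each schedule to find out how much less.

Now look at what goes into our dishes. It is the same species at the same age in both phases, and the bugs take both kinds at much the same pace. There is no rich meal in the cycle to depress feeding afterwards.

The ordinary arithmetic therefore applies. Relative intake of Bt-fed prey is approximately the days on that prey divided by the total days. Five cycles give ten days out of twenty, or one half. The group fed only Bt-fed larvae supplies our worst case. Run the experiment as planned, and describe the alternating group as receiving about half as much Bt-fed prey.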